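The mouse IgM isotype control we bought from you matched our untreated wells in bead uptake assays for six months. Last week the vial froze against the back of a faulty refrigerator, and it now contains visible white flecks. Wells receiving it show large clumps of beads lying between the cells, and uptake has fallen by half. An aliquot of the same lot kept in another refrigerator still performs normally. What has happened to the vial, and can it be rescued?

Freezing has almost certainly aggregated the IgM, and the white flecks are precipitated protein. IgM tolerates slow, uncontrolled freezing poorly. The aggregates are probably sticking the beads together into clumps too large to engulf, leaving fewer single beads for the cells. Your normal aliquot shows that the lot itself is sound.

I would replace the vial. Denatured IgM rarely redissolves, and although spinning removes the flecks, it leaves an unknown concentration and possibly smaller aggregates, which makes for an unreliable control. Use the good aliquot meanwhile, and repeat any experiments that used the damaged vial, since a depressed control would exaggerate your test antibody's effect.

If you need a stopgap, bring the vial to room temperature, mix gently without vortexing, and spin at about 12,000 g for 10 minutes. Measure the supernatant's concentration by A280, or by IgM ELISA if it contains carrier protein. Then compare it with the good aliquot at the same concentration, including untreated wells and wells with beads but no cells. Use it only if the beads stay dispersed and uptake matches untreated.

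Store the replacement as the datasheet directs, away from the back wall if refrigerated. Check anything else that shared the faulty refrigerator too, especially your test IgM.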